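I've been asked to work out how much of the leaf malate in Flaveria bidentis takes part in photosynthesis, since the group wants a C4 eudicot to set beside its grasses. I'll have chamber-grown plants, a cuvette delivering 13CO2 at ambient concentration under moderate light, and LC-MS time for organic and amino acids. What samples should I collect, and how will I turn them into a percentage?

The obvious move is to label for 30–60 min, let unlabelled malate level off, and subtract that percentage from 100. But in maize at moderate light, that also counts malate that labels very slowly, and the answer can be double the one from early labelling, or more. Labs get different results, sometimes with little gap. For my eudicot, that is a reason to check.

So I need replicates quenched at 0, 5, 10 and 20 s, plus samples at 1–5 and 30–60 min. I'll see whether unlabelled aspartate drops in a single phase to under 10–20% within two minutes. Then I'll plot unlabelled malate (%) against unlabelled aspartate (%) and fit a line through the 0–20 s samples alone. The active percentage is 100 minus the intercept.

That assumes active malate keeps pace with aspartate, and it will read low if it doesn't. The fit is usable in young C4 grasses, but I shouldn't rely on it in Flaveria unchecked. I'll run one full time course first and compare both estimates with confidence intervals, treating any higher plateau value as a ceiling.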